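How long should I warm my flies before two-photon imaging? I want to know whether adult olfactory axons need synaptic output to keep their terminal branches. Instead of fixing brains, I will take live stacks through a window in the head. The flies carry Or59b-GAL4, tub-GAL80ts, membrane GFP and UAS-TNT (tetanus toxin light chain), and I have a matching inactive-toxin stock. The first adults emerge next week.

Most people would put new adults at 30°C for a week or more. But TNT itself can injure axons, especially in young flies at high expression, so lost branches could mean damage under any microscope. Inactive toxin won't settle this, because it neither silences nor injures.

Use the smallest dose that works. Keep adults at 17°C for about eight days, then give about four days at 27.5°C. These starting values come from one neuron class, so check blind for beaded or broken axons, and confirm the block by imaging projection neuron odor responses.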